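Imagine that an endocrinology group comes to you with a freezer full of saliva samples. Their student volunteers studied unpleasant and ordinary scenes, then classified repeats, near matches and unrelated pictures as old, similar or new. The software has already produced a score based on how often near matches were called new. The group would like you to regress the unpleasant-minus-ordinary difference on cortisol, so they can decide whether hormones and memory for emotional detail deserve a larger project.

Before you fit that line, ask what is on the vertical axis. These volunteers had a button for "I remember something like this, but it has changed." When they pressed "new" instead, the original may never have occurred to them. The software rewards that lapse. It can put ordinary scenes ahead when "similar" answers put unpleasant scenes ahead, and a slope you describe as better detail memory might reflect poorer retrieval.

So go back to the trials. For every volunteer and scene type, take the fraction of near matches called "similar" and subtract the fraction of unrelated pictures of that type called "similar." That adjusts for fondness for the middle button. Form your unpleasant-minus-ordinary difference from those values, and then regress it on cortisol.

Analyze recognition separately, using "old" to repeats minus "old" to unrelated pictures, and keep the software's score as a labeled comparison. Get independent arousal ratings, too, before crediting unpleasantness itself.

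Notice how fortunate this group is. Had they offered only two buttons, you would be asking them to test people again.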